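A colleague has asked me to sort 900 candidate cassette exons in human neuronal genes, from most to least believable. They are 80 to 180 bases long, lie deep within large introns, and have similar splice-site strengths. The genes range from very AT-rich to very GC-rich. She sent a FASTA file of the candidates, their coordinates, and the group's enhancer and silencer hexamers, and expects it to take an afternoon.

That spread in base composition catches my eye. Hexamer frequencies follow composition, so scoring her FASTA alone would partly sort genomic neighborhoods. What I need to know is whether enhancers rise and silencers drop on entering each candidate, as they tend to at real exons but not at most pseudo-exons.

So I go back to the coordinates for two 100-base intronic windows, one ending 20 bases before the candidate and the other starting after a 6-base gap beyond it. The candidate itself loses 3 bases per end. I scan each sense-strand piece on its own, merge overlapping hits, and get the fraction covered inside (De) and across both windows (Di).

Each list then yields (De − Di) / max(De, Di), set to zero if nothing matches. Believable candidates should be positive for enhancers and negative for silencers, and I expect the silencer ranking to benefit most.

To check my code, I'll run established exons, which should average roughly +0.25 and −0.4 respectively. Antisense Alu overlaps will need unspliced Alu controls.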